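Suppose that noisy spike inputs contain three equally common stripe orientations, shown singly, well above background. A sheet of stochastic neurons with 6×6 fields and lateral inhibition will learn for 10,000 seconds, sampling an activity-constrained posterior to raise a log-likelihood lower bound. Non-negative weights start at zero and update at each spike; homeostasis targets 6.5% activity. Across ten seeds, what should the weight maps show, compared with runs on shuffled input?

The maps should develop clear stripes, with each responsive neuron typically matching one of the three orientations and all three represented in roughly equal shares. Which neuron learns which will vary across seeds. Shuffling that destroys spatial correlations should give nearly flat maps with unstructured noise.

Starting from zero, random firing breaks the symmetry. Each spike moves a neuron's weights towards the current input, making it likelier to respond to that pattern again. Lateral inhibition steers its neighbours towards other patterns, while homeostasis keeps neurons from falling silent or dominating.

Could the approximate posterior and lower bound distort these maps? They would have to assign spikes persistently to a mixture of orientations, which is chiefly a risk when patterns are faint, similar or superimposed. Here they are strong, distinct and shown singly, so even rough inference separates them. The approximation may shift weight magnitudes a little, but the stripe layout comes from the inputs averaged over many spikes. After 10,000 seconds, the maps should be recognisable templates of the three presented orientations.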